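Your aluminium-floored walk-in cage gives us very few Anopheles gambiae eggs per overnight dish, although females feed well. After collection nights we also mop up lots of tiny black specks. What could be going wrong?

Those specks are very probably your missing eggs. Gravid females often lay on reflective aluminium, probably because it looks like water and an unlit dish is hard to find. To confirm it, lift some specks with damp white tissue before mopping and examine them under a microscope. Eggs are about 0.5 mm long and boat-shaped with side floats, although dried ones collapse. Droppings from digested blood smear brown instead.

For the next collection:

1. Keep a dim, cool lamp aimed at the dishes all night to draw laying onto them, powered separately from the room timer. Start with the faintest light that picks them out, with little spill onto the metal.
2. Dry any condensation or puddles and screen the drains, since these also compete.
3. Set out three or four black dishes, 15 to 20 cm wide, with about 1 cm of dechlorinated water and a rim of wet filter paper.
4. Put them on the floor before dusk, near where females rest and away from draughts, on the third and fourth nights after feeding.

If eggs still land on the floor, cover it with dry, matt white paper or cloth, taped at the edges. This removes the reflection and shows up stray eggs.

If the specks are only droppings and the females remain gravid, check ten spermathecae for sperm, since virgins rarely lay, and allow more males and mating time if needed.

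Should you need eggs quickly, move gravid females into a bench cage with a dish overnight. Eggs that have dried on the floor are unlikely to hatch.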